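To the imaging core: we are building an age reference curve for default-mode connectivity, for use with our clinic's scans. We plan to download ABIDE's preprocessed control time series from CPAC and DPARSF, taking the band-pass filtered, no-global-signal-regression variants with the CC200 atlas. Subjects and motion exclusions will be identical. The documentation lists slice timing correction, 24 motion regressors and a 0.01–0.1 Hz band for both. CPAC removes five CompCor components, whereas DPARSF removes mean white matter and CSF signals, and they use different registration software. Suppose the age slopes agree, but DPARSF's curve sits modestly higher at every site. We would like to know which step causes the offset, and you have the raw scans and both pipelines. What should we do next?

An offset at every site, with matching subjects and age slopes, points towards something systematic in processing. Comparing the downloads cannot identify it, because several steps change together.

Registration does more than align brains, since interpolation smooths the data and alignment determines how much grey matter each parcel contains. That could shift correlations, but CC200 parcels already average many voxels, so I would expect a smaller, more regional effect. Simple intensity scaling cannot change a correlation. Slice timing and motion regression are nominally shared, making them weaker suspects.

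The filter deserves a little more thought. It removes noise, but also changes which frequencies dominate the correlation, and its order relative to regression can reintroduce nuisance signal. Matching descriptions do not guarantee matching implementations, so the released files need to be tied to settings we can actually run.

Tissue regression has the most relevant side effect. White matter and CSF masks pick up widespread respiratory fluctuations and some neighbouring grey matter signal. Five components can remove more of that shared variation than two means, acting partly like global signal regression even in a variant labelled as having none. That predicts lower CPAC connectivity across sites, which is the direction you describe. It does not tell us which curve is closer to the biology.

We should take about forty controls spanning sites and ages and swap only the tissue regressors, giving CPAC the two means and DPARSF the five components, with each keeping its own masks, registration and filter. First, we should confirm that our unmodified runs reproduce the downloaded time series and their offset. If the gap follows the regressors in both directions, we have identified the step and measured its contribution. I think that outcome is more likely than not, perhaps seven chances in ten. Your clinic's scans will need the same processing as the reference either way.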